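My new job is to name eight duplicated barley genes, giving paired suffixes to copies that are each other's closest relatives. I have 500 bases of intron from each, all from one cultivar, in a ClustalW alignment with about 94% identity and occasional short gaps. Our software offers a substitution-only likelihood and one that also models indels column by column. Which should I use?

The second option promises more evidence, but that evidence has already been through another algorithm. If an earlier step consistently distorts a feature, a model that listens to the feature can do worse than one that ignores it.

ClustalW distorts gaps by packing unrelated bases into the same column. Allowed only one insertion there, the indel model must tell a false story about them. I could end up fixing a mistaken pairing in the gene names.

Close similarity doesn't rescue it. Near 94% identity, a clear topological lead on true alignments can become a slight loss after ClustalW. The model can still win on a score that counts branch lengths, but the names depend only on branching order.

I'll take the substitution-only option, with gaps as missing. Its edge is too small to vouch for any one tree, so I'll assign paired suffixes only where bootstrap support is strong.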